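Seeing few stained tumour cells in a blood sample, you might conclude that few are there. Yet a one-step stain for their cytokeratin, validated on cells full of that protein, misses most cells that carry only a little. Brighter staining finds many more.

You might equally decide that mouse immune cells lack the protein LRRK2, because a stain that works in human cells can show nothing above background. They probably just contain less. Both tests were proved on a strong case, and both turn "weak" into "absent".

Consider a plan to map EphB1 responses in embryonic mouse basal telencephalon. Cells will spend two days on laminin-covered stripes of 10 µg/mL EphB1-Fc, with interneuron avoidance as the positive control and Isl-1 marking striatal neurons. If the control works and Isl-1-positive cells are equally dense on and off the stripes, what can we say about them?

The interneurons are the strong case here, and their success leaves open whether striatal neurons received enough. Calling those cells unresponsive would cost us a real stop signal. Our limit lies in the cells' behaviour, however, so we need more cue, where the staining examples needed more signal.

For EphB1, a coating sufficient for repulsion is known to be insufficient for striatal accumulation. Run 10 µg/mL with 30 µg/mL clustering antibody beside 50 µg/mL with 80, matching Fc controls to each. Expect both to repel interneurons, and only the second to collect striatal neurons. Judge their responsiveness with that higher dose in hand.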